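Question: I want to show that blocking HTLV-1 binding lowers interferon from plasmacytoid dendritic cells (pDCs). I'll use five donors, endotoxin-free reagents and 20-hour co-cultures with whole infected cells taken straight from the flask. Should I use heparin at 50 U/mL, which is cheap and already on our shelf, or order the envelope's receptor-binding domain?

Best answer: People often worry about endotoxin in recombinant proteins, but your reagents are free of it.

What separates these options is that one is a long, multivalent chain, and your target is embedded in a cell's outer matrix. A chain like that may never displace anything buried, yet still catch hold of two facing surfaces.

In your wells, heparin probably spans the gap between viral biofilm and pDC. You'd see no inhibition and might wrongly decide that binding is dispensable.

With intact HTLV-1-infected cells, heparin pushes contacts and interferon up, while transmission doesn't measurably move. That rests on modest evidence, so rely on the direction only. Order the receptor-binding domain, which reduces binding, interferon and transmission in co-culture. Compare within donors at 20,000 cells of each type, and check pDC responsiveness with a TLR7 agonist. If you also try heparin, count conjugates at 4–5 hours and treat contact, sensing and transmission as three separate results.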